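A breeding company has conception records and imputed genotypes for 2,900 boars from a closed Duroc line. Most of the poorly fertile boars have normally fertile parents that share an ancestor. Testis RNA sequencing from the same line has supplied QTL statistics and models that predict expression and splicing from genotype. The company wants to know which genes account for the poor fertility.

**Which GWAS statistics should you use?**

The pedigrees suggest recessive loci, which additive coding weakens. Also scan with 1/0/0 and 0/0/1 coding, keeping each variant's smaller P value and reversing 1/0/0 signs. Where recessive peaks are stronger, give these statistics, unthresholded, to S-PrediXcan and colocalization.

**Aren't dosage-trained models incompatible with them?**

They work together approximately. An allele can shift splicing with each copy yet harm only homozygotes, so both track one haplotype.

**How far can you trust the results?**

Calibration is unestablished, and choosing between codings inflates significance. Check inflation away from peaks and require colocalization (PP.H4 above 0.8).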